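To block a protein's pairing surface, I read, one can attach a tail that mimics its partner. A tail with a disabling point mutation ought to be a harmless control, yet it can inhibit completely. Being tethered probably concentrates it enough to make up for its weak grip. What I take from this is that a large loss of activity needn't mean any loss of effect.

That bears on my next job.

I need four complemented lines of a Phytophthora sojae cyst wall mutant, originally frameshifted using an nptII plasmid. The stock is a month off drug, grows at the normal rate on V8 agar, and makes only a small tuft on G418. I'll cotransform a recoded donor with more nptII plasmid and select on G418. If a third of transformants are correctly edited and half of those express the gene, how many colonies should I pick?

The arithmetic assumes that a much reduced function has no consequences. But a pass-or-fail test can give a weak activity the same score as a strong one. My half-silenced marker is the mutant tail, and survival on the plate is the inhibition. The calculated twenty-four picks would include many untransformed colonies, and I'd probably come up short.

The protein people must build a new, scrambled tail. I can keep my marker, since it happens that a thoroughly silent nptII neither produces appreciable background nor prevents a fresh copy from working. Only transcript and resistance have to disappear. I'll carry several mutants through more drug-free transfers, demand no growth at 50 µg/ml and a negative RT-PCR, and check that healthy protoplasts without plasmid give no G418 colonies. With that recipient, twenty-four is a reasonable first batch.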